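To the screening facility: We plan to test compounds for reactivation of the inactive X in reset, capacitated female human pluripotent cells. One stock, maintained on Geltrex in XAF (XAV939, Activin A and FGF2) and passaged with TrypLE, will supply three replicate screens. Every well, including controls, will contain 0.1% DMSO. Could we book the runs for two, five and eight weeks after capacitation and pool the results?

Reply: Solvent effects are what most users ask about, and your matched DMSO deals with them. Our concern is that the replicates draw on one ageing stock. Runs are repeats only if the starting material stays the same, and a recently imposed state may unravel in storage or culture, even under conditions much like those that imposed it.

Your stock must keep its X silent for eight weeks. XAF looks suitable because it extends the Wnt inhibition used in capacitation, but expect roughly a quarter of the cells to be eroded at three weeks and XIST to be gone at about seven. In E8, XIST persists over that period. The difference is unexplained, and its size may vary between lines. On your schedule, background reactivation would probably climb from run to run. Real hits could seem irreproducible, while a compound that merely favours eroded cells could look like a reactivator.

Please freeze enough vials for all three runs at the end of capacitation. Thaw one into E8 at the same short interval before each booking, since E8 neither protects indefinitely nor repairs erosion. You can then keep your dates, treating the runs as repeats of one capacitated batch. Before each, compare a coverslip with your baseline by H3K27me3 staining and RNA-FISH. Some freshly inactivated chromosomes still make XACT, so don't fail a batch on that signal. Count the cells missing both XIST and the H3K27me3 domain, and pool only runs in which that fraction starts similarly low.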